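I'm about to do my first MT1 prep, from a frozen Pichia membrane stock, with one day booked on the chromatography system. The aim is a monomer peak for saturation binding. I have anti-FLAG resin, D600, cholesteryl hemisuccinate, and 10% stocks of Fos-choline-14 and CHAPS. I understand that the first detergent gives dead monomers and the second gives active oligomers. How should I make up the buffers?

Best answer. When one detergent separates and another preserves, it is natural to mix them and give each its customary working concentration. But those customs assume that each works alone. In a mixture, one can join the other's micelles, and a full dose of the milder one may just restore its habit of leaving proteins clumped, probably with undissolved lipid.

For you, that would mean choosing 0.5–1% CHAPS to reach its critical micelle concentration. At four or five times the weight of Fos-choline-14, it gives MT1 oligomers or aggregates, and your column day would go on the wrong species.

You need only 0.1% CHAPS to preserve binding. Per 100 mL of final extraction mixture, use 2.5 mL of your Fos-choline-14 stock and 1 mL of CHAPS stock, giving 0.25% and 0.1%. Per 100 mL of either column buffer, use 1 mL of each. Include 1 µM D600, and sterol at a tenth of the detergent weight. Don't taper Fos-choline-14 any further on the columns, as it should always at least equal CHAPS.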